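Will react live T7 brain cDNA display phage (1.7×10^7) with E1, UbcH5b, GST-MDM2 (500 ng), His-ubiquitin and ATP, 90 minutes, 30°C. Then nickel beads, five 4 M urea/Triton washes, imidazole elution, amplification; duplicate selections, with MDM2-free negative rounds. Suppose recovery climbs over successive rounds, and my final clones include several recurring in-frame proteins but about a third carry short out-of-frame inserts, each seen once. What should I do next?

A clone is counted only if its displayed protein acquires His-ubiquitin, stays on nickel, elutes on an infectious particle and amplifies. During the reaction, ubiquitin also goes onto the enzymes, especially MDM2 itself, so phage that merely bind ubiquitinated MDM2 could reach the beads. Five urea/Triton washes should remove most such passengers while retaining covalent conjugates. Histidine-rich inserts could bind nickel directly, but the MDM2-free rounds select against these.

Washing and elution could also lose genuine substrates if the particles were inactivated. T7 is robust, however, and tolerates about 4 M urea. Rising recovery shows that enough viable phage survive, although some substrates will be missed.

Amplification then propagates everything eluted, including background from bead sticking or occasional capsid ubiquitination, and favours phage with short inserts. This readily explains the out-of-frame third. If those peptides were driving selection, particular sequences or motifs should recur. Instead, each appears once, while the recurrence lies among the in-frame proteins.

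The selection therefore appears to be working, and the next step is validation. The out-of-frame singletons can be set aside, with priority given to in-frame proteins found in both selections or as independent overlapping fragments. Each clone should be retested against empty phage, with and without MDM2 and ATP. Those showing dependent recovery should be expressed as purified proteins and tested for ubiquitination by blotting for the candidate itself, including an inactive MDM2 control, before full-length versions are tested in cells under denaturing conditions.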